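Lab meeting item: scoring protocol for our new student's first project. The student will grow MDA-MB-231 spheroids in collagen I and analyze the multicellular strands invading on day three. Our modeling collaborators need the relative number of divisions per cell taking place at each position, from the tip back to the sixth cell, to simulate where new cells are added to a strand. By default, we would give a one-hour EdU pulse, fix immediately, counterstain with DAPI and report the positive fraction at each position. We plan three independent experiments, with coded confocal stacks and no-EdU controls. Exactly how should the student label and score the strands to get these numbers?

The modelers need divisions per cell per unit time at each position, so I need to check whether an EdU fraction is proportional to that. A one-hour pulse mostly tells me who is in S phase. The positive fraction reflects both how often cells enter S and how long they stay there, and a tip cell pulling on collagen and deforming its nucleus need not have the same phase lengths as a follower. Slower replication at the tip could raise its labeling while lowering its division rate.

Could reagent access also differ? EdU is small and these strands are thin, so I doubt that matters much. Coded stacks and no-EdU controls deal with scorer bias and background.

Position is harder. Mitosis comes several hours after labeling, and MDA-MB-231 cells move within strands and exchange leaders on that timescale. A cell could replicate at the tip and divide in third place. If leaders tend to drop back before rounding up, EdU would put new cells in the wrong location, and three experiments would simply reproduce the error. A chase would not recover where the division happened. Phospho-histone H3 gets me closer, but mitoses would be scarce in fixed strands, and confinement can prolong them, bringing back the duration problem.

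So the student should count divisions directly. I would use a stable H2B-fluorescent line and collect confocal stacks with transmitted light every ten minutes for about 24 hours spanning day three. In coded movies, rank nuclei from the tip in every frame and assign each anaphase to the mother's position just before rounding. Divide the events at each position by the total cell-hours observed there, including nondividing cells. At roughly one division per cell per day, 50 strands would give about 50 events per position, or 14% counting error, so I would aim for that in each of the three experiments. To check for phototoxicity, compare strand length and cell number with unimaged gels.

The default risks misplacing growth, so I would give the modelers these live rates, normalized to the strand average.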